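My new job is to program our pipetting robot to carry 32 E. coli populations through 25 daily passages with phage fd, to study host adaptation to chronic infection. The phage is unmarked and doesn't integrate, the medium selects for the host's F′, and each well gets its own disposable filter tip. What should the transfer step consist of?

Carryover on tips is the usual fear with a robot, but these are never shared between wells.

I'm less sure about keeping a resident that the cells can live without. If it occasionally fails to reach a daughter, repeated regrowth can leave a population of noncarriers. That probably explains why plain dilution can strip M13 from most lines, even when infection helps growth and the F′ is selected. With fd I can only suspect the same, but I might end up measuring adaptation to an infection that ended weeks earlier.

About 1% uninfected ancestor per transfer can preserve M13, so I'll include a second source well, filled daily with ancestor grown from frozen stock. I'll pilot zero, 1% and 10%, take the lowest fraction that keeps fd, and treat uninfected controls identically. Growth curves can stay fast without phage, so every fifth passage I'll spot each filtrate on susceptible cells, with PCR for populations that come up negative.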